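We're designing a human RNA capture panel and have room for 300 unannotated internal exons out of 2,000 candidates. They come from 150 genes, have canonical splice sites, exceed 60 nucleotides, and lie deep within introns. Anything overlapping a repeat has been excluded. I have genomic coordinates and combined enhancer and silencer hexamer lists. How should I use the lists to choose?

Repeats are what most people would warn you about, but you've already removed them.

Think instead about how many different places your candidates come from. When background varies between sites, an absolute measurement partly ranks the sites themselves. If you just count motifs inside each candidate, you'll spend probes on unspliced pieces of enhancer-rich, silencer-poor introns, and miss exons that are distinctive only locally.

Use each candidate's introns as its reference. Real exons typically carry more enhancers and fewer silencers than their flanks, whereas pseudo-exons mostly blend in.

For each list, find the fraction of positions covered in the exon minus its outer 3 nucleotides at each end (De). Do likewise for 100 nucleotides of each flank, pooled (Di), leaving out the 20 just upstream and 6 just downstream. Calculate (De − Di) / max(De, Di). Favour positive enhancer and negative silencer values, beginning near +0.14 and −0.22, and tune those cutoffs by cross-validation on known examples before filling the panel.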